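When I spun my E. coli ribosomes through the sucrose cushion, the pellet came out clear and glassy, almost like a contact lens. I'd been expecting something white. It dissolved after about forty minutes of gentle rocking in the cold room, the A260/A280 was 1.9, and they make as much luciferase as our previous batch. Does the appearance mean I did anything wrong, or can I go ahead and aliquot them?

Go ahead and aliquot them. A clear, glassy pellet is exactly what clean ribosomes look like, whereas an opaque white one more often contains debris or aggregated material. Forty minutes to dissolve is normal, and gentle rocking was the right way to do it. An A260/A280 of 1.9 is where it should be, and matching your previous batch for luciferase is the best evidence that the prep is good.

If you see any undissolved specks, spin for five to ten minutes at top speed in a cold microfuge and keep the supernatant. Work out the concentration from the A260 of a diluted sample. One A260 unit is about 24 pmol of 70S ribosomes, so a reading of 0.5 on a 1,000-fold dilution with a 1 cm path means a stock of about 12 µM.

Make single-use aliquots in chilled, RNase-free tubes, snap-freeze them in liquid nitrogen and store them at minus 80 °C. Thaw them on ice and mix by flicking. It's worth setting a couple aside as the activity reference for your next batch.

Next time, mark the outward-facing side of the tube before the spin, because a pellet this clear is easy to lose sight of when you remove the cushion.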